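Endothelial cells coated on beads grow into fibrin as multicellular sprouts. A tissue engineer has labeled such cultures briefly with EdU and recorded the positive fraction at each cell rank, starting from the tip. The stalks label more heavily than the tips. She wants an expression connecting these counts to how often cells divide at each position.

For stationary cells cycling steadily at rate r, phase fractions are approximately S = rT(S) and G2 = rT(G2), where T is duration. Thus G2/S = T(G2)/T(S) at every rank, given uniform durations. Forward movement during G2 raises this ratio tipward, so poorly labeled tips could divide most. Two-color FUCCI measures S + G2, obscuring the shift.

She should therefore calculate G2/S, scoring G2 as cytoplasmic cyclin B1 without phospho-histone H3, and check whether older, EdU-negative G2 cells lie foremost. Support is mixed and may not extend to sprouts, so she should also count divisions per cell-hour live.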